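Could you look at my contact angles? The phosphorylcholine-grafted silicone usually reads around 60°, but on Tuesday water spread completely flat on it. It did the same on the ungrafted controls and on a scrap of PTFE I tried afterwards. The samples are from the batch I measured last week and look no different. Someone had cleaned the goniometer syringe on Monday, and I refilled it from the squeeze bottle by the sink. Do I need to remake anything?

You almost certainly don't need to remake anything. Water should bead on PTFE at about 110°, so the liquid is the suspect. Either the squeeze bottle held ethanol or soapy water, or cleaner remained in the syringe.

Pipette fresh ultrapure water onto an unused patch of PTFE, beside drops from the bottle and syringe. If the bottle drop spreads, the bottle is the source. If only the syringe drop spreads, it's cleaning residue.

Either way, flush the syringe ten times with ultrapure water and replace the needle and any tubing. Check for about 72 mN/m by pendant drop, and swap the syringe if it stays low.

Discard Tuesday's readings, rinse those samples thoroughly, and dry them as usual before remeasuring, ideally alongside an untouched piece.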